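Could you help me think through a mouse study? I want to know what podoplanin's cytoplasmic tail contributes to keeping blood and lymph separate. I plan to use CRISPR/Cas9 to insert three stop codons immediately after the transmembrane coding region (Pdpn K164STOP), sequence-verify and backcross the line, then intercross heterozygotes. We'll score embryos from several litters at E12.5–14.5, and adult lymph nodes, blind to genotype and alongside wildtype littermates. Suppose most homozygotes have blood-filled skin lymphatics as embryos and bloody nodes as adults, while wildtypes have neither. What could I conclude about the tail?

You could conclude that the truncated allele fails to keep blood and lymph separate, but not yet that the tail itself has a role in that process. The mutant may simply have too little podoplanin on its cell surfaces.

Separation depends on podoplanin's extracellular domain activating CLEC-2 on platelets, and your predicted phenotype is what losing the whole protein produces. Stopping at K164 removes most of the basic cluster beside the membrane, which helps anchor a single-pass protein and can influence its trafficking. The shortened protein could be retained, degraded or shed. Sequencing, backcrossing and blinded littermate comparisons would not reveal any of this.

Before interpreting the bleeding, measure surface podoplanin on lymphatic endothelial cells and lymph node fibroblastic reticular cells by flow cytometry with an ectodomain antibody. Include heterozygotes, and check transcript and total protein too. If surface levels are very low, you have effectively made a null or hypomorph, and a truncation retaining the basic residues would be more informative. If levels are normal, you have good evidence that the tail contributes beyond supporting expression.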